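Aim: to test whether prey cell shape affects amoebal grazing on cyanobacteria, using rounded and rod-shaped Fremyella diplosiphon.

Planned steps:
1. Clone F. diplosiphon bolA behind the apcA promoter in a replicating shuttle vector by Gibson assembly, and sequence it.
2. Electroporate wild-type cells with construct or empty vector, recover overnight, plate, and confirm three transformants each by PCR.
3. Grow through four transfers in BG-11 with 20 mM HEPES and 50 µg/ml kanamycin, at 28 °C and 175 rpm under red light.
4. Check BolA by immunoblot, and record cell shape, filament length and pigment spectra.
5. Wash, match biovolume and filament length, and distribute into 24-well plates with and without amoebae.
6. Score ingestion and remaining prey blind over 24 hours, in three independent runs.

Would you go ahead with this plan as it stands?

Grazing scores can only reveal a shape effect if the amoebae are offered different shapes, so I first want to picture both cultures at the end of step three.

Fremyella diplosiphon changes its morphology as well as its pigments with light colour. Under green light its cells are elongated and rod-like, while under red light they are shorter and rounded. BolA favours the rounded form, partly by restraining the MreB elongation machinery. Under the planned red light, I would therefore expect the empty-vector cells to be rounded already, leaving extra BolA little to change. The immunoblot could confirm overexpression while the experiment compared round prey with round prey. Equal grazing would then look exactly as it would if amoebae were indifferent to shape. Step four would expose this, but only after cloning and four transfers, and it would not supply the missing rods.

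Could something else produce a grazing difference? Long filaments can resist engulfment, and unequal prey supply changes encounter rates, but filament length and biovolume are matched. Both strains also receive 50 µg/ml kanamycin, but does that dose do the same thing to each? Selection can favour cells with more plasmid copies. Those cost little with an empty vector, whereas each copy of apcA-driven bolA makes more of a protein that interferes with cell elongation.

This suggests a risk without giving its size, which had to be measured and so far rests on few experiments. Wild-type Fremyella with this construct tends to lyse above roughly 3.5 µg/ml, so even a fivefold reduction could lose every culture. Copy number is the likely cause, though it is unconfirmed. A harmless protein may need no reduction, and the argument does not apply to a fully segregated chromosomal insertion. A host with little native BolA tolerates somewhat more. Your plan has none of those protections, since it combines a wild-type host, a strong promoter and a replicating vector.

I would therefore lower kanamycin to 3.5 µg/ml for both strains, including low-dose selection plates and a backup culture at 2 µg/ml. Judge the dose over all four transfers, because early growth can give way to lysis, and let the planned immunoblot confirm overexpression. My second change would be to use green light for both strains, so that the surviving rounded cells have rods to be compared with.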